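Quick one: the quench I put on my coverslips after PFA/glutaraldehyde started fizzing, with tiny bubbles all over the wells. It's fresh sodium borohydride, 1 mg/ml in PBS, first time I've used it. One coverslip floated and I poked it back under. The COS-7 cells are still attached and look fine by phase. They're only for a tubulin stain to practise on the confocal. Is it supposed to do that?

Yes, it's supposed to fizz. Sodium borohydride reacts with water to release hydrogen, and does so quite briskly at the pH of PBS. The bubbles tell you the reagent is active and able to reduce the leftover aldehydes and fluorescent products of glutaraldehyde fixation. Your 1 mg/ml is the standard concentration, and if the cells are attached and look normal, carry on.

Give them about 7 to 10 minutes at room temperature, or two 5 minute rounds with solution made just before each. Floating is common because bubbles collect under the glass, so tap the plate occasionally and push down any risers by the edge. Check that the one that floated is still cell side up. If you're unsure, scratch near its rim with a needle and look for a track through the cells.

Then wash three times in PBS, about 5 minutes each, until no bubbles cling to the glass, since they can leave unstained spots. If you haven't permeabilised yet, use 0.1 to 0.2% Triton X-100 for 10 minutes. Block in 3% BSA for 30 minutes, then give an hour in anti-tubulin and 45 minutes in secondary, washing three times after each. The thin edges of COS-7 cells are the best place to practise resolving single microtubules, with the pinhole at 1 Airy unit and pixels of around 70 to 100 nm on an oil objective.

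Don't tightly cap the leftover solution, because hydrogen builds up pressure. Let it finish fizzing in the fume hood, away from flames and acids, before disposing of it by your local route. Keep the powder tightly closed and dry, as damp ruins it. If a future batch barely bubbles, that's the time to be suspicious.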